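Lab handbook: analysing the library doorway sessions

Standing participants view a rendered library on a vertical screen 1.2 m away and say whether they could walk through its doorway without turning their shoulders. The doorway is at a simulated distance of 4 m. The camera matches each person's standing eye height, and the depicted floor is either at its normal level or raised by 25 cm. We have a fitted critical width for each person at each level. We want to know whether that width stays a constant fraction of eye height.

Measure the eye height each person experiences before forming any ratio. Subtracting 25 cm from camera height assumes that people place their eye level at the vanishing point. They can place it well above or below, and it can follow the floor upward, cancelling perhaps a quarter to a half of the rise. The geometric ratio can then climb even if people scale perfectly. No fixed correction works across scenes.

1. **Show both libraries again after the passability trials.** Keep posture and viewing geometry identical so that the measurement applies to those trials. Fix the doorway at 90 cm.
2. **Have participants move a thin horizontal line to their perceived eye level.** Average six to ten settings per person and floor level to reduce noise. Start half from the top and half from the bottom, and randomize scene order, to balance starting and order effects.
3. **Include a blank screen.** This reveals biases unrelated to the library.
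4. **Calculate subjective eye height, H = hD/d.** Here h is the on-screen distance from the doorway base up to the mean setting, D is 4 m and d is 1.2 m. Use each condition's own base, because it moves with the floor.
5. **Also record the setting relative to the vanishing point.** Eye level can rise while its height above the floor falls.
6. **Divide each critical width A by the matching H and by geometric eye height.** Use lengths throughout so that the units cancel.
7. **Compare each ratio across floors within participants, with confidence intervals.** Scaling predicts no change. Also divide the proportional change in A by that in each eye height, where one means full scaling.
8. **Report both ratios.** Evidence for subjective scaling is thin, and other size cues, such as carpet texture, may leave differences in either.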